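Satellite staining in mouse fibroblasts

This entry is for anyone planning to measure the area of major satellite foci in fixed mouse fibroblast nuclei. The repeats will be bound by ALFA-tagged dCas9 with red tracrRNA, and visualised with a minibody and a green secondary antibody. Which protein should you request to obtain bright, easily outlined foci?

1. Request six tags per terminus, with GGGGS linkers. At fixed Arabidopsis centromeres, signal relative to tracrRNA rises near-proportionally from three to twelve tags, while linkers alone don't measurably help six N-terminal tags.
2. Skip twelve per terminus for now. It looks inferior, though by inspection only and with the cause unresolved.
3. Run equimolar three-per-terminus protein alongside at identical exposures, because the twofold gain is unconfirmed in mouse.
4. Record each colour and background, because declining red inflates ratios. Keep six per terminus if green roughly doubles and the others hold.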